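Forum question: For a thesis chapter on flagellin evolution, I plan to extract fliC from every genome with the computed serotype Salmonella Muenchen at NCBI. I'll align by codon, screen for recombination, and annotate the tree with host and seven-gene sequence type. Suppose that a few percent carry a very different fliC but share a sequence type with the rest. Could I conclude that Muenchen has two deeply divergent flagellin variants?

Best answer: You would be claiming variation within a category whose boundary was drawn by someone else's software run. If that run admitted members of a neighbouring category, the difference between the two will show up as diversity inside one. It can look convincing, because the intruders resemble each other.

Here the boundary is NCBI's SeqSero2 call, and fliC encodes the phase 1 antigen, which helps define the serovar. Your unusual variant might just be another serovar's ordinary flagellin, so you would overstate Muenchen's diversity. A shared sequence type doesn't exclude this, since seven-gene MLST can miss the distinction. So can SISTR's cgMLST label, which reports the closest reference's name.

You can't take a stored call as what SeqSero2 would tell you locally. The two can conflict for something like one genome in twenty, chiefly toward one serovar with another phase 1 flagellin. Why is unknown, and the rate may not carry across serovars or pipelines.

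Retype the whole set with SeqSero2, bettercallsal on reads and SISTR on assemblies. Set aside isolates with multiple bettercallsal serovars and SISTR quality warnings, as they are probably mixed. Add laboratory-confirmed references for each alternative name to your fliC tree, and cluster the cgMLST allele profiles and pangenome gene content separately. Divergence alone is no reason to remove anything. But if your minority gets another name locally, joins that serovar's references in the tree and clusters apart, relabel it before describing variation within Muenchen.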